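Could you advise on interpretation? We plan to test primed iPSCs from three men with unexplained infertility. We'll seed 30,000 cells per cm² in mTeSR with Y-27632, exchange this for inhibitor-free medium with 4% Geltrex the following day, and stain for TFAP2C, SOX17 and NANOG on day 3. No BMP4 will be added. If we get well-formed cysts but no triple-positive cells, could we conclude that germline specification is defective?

Your plan leaves a day between plating and induction, and then treats a missing cell type as evidence about the donor. Whenever a response depends on when the stimulus arrives, its absence may reflect the timetable, because perfectly capable cells can have been directed elsewhere.

Your stimulus is the Geltrex. Added at 24 hours, it gives epiblast-like or amniotic cysts without germ cell-like cells even in normal lines. The result you describe would therefore say nothing about these men's infertility. Agreement among all three donors would make the false conclusion more persuasive, as would the healthy appearance of the cysts.

Overlay timing decides fate in this method, although the explanation is unknown. Adding the matrix about 2 hours after seeding yields germ cell-like cells alongside amnion-like cells, typically in irregular cysts. At that point, gently replace the medium with cold-mixed 4% Geltrex in mTeSR, still containing 10 µM Y-27632. Withdraw the inhibitor 24 hours after seeding and replace the overlay daily.

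Run a line of known competence beside yours, expecting a few percent of its cells to be triple-positive on day 3. Since 2 hours is not a proven optimum, compare overlays at 2, 12 and 24 hours for each new line. A donor's deficit becomes worth pursuing only if it persists under an early overlay that works for the control.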